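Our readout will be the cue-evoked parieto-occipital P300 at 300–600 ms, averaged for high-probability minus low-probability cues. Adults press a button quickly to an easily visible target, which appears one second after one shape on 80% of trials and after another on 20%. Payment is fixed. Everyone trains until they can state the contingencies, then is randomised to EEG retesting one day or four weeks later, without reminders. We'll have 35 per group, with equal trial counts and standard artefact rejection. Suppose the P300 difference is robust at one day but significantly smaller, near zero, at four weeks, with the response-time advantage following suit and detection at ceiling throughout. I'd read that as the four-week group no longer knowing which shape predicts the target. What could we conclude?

Randomisation and training to criterion make unequal initial learning an unlikely explanation, and the supposed result is a significant difference between groups with equal trial counts. The 300–600 ms window closes before the target appears, so target-evoked activity cannot account for it. I would accept that the delay changed how the cues were processed.

The harder step is from processing to knowledge. A cue-evoked P300 difference depends on people attending to the shapes and treating them as differently significant. Here the target is easy to see, payment is fixed, and the task can be done perfectly well by ignoring the shapes. Someone trained yesterday may still assume that the cues matter. Someone returning after a month could remember exactly which shape predicts the target, yet simply wait for it to appear.

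Could the behaviour separate that person from one who has forgotten? The instruction to respond quickly gives some reason to use the cues, but does not ensure that the effort persists equally in both groups. The response-time advantage itself requires using the cue to prepare, so it would vanish with the P300 difference under either account. Results vary across labs, however, on whether the P300 difference requires using the cue. Ceiling detection shows only that participants watch for the target. Their ability to state the contingencies was established before the delay, leaving their later knowledge unmeasured.

Forgetting is therefore plausible, but testing it requires asking them. At the return visit, have both groups choose the predictive shape and estimate each shape's target probability, without feedback. This should precede the EEG trials, which could reteach the contingencies. The questions may redirect attention to the cues, but that cost is worth accepting when the claim concerns memory. Chance-level answers at four weeks would support your reading, whereas accurate answers alongside absent cue effects would indicate knowledge retained but unused.

As designed, you could conclude that the cues' differential influence on the P300 and response speed is reduced after four weeks. Add the memory test before claiming that participants no longer know which shape predicts the target.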